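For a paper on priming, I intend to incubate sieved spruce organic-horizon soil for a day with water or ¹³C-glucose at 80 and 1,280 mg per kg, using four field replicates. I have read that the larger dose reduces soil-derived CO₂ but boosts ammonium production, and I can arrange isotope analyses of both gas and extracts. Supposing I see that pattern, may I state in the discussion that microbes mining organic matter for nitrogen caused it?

You can offer mining as the most likely source of the extra ammonium, but not as a demonstrated cause. The pattern itself is firm: at your larger dose, native respiration declines roughly 10–30% and gross mineralisation increases about three- to tenfold. Deriving the two numbers shows how far they take you.

Respired CO₂ is a mixture of two sources. Let A be atom% ¹³C and f the native fraction, with control CO₂ supplying the native signature. Then A_amended = f × A_control + (1 − f) × A_glucose, which rearranges to:

Native CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).

This counts unlabelled carbon respired. A decline could arise from glucose sparing soil organic matter or sparing the cells' reserves.

Now label the ammonium pool, M, to a ¹⁵N atom% excess E. Production at rate m adds unlabelled nitrogen, while consumption at rate c removes both isotopes in proportion. Hence dM/dt = m − c and dE/dt = −mE/M. With constant rates and no label returning, integration gives ln(E₀/Eₜ) = [m/(c − m)] × ln(M₀/Mₜ). Since c − m = (M₀ − Mₜ)/t:

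m = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

To obtain these terms, give every jar the same moisture and 3.2 mg N per kg as 99 atom% ¹⁵NH₄Cl. Sample gas at 0, 4 and 24 hours, extracting a parallel set in 1 M KCl each time. Diffuse the ammonium onto acid traps with MgO, then measure its amount and enrichment, checking that enough remains. Go no longer than a day.

Nothing in m identifies where the unlabelled nitrogen came from. Nitrogen recycled from microbial cells would dilute the tracer just as mined nitrogen would.

Report each flux as amended minus control, and write that the rise "most likely reflects nitrogen mining, although microbial recycling could contribute". Save any claim of faster or slower decomposition until you have measured biomass nitrogen and protein depolymerisation.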